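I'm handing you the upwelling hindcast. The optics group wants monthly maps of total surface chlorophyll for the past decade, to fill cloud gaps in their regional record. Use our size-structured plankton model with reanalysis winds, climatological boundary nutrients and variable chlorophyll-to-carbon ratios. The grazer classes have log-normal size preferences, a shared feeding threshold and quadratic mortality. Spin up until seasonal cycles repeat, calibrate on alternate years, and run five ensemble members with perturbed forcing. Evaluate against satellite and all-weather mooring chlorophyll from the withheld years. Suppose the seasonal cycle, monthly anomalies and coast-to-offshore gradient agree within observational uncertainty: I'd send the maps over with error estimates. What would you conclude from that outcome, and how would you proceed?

What the optics group needs is total surface chlorophyll at monthly resolution, so I would judge each weakness by whether it could corrupt that quantity without showing up in your evaluation.

The grazing formulation is one candidate. Size preferences, a shared feeding threshold and quadratic mortality all influence which phytoplankton classes persist, and the model could reach the right total with the wrong size composition. Likewise, variable chlorophyll-to-carbon ratios could compensate for errors in biomass. Those possibilities would matter for community structure or carbon export, but you are delivering chlorophyll and testing it directly.

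A more relevant risk is that satellites see only clear skies, whereas the maps will be used under cloud, when light, winds and pigment content may differ. The all-weather moorings address this by sampling the conditions the satellite misses. They cover fewer locations, but agreement with them and with the satellite's offshore gradient makes a large hidden bias unlikely.

Overfitting could also flatter the model, as could simply reproducing a strong seasonal cycle. However, you evaluate on withheld years, and matching their monthly anomalies shows skill beyond climatology. Adjacent years share some ocean memory, but surface plankton turn over too quickly for that to be a likely explanation. The same anomaly agreement suggests that climatological boundary nutrients are adequate here. Five forcing perturbations would not capture every source of error, but the withheld comparisons give you a direct measure of the overall mismatch.

Given that outcome, I would conclude with fairly high confidence that the hindcast is fit for filling gaps in monthly total surface chlorophyll over this region and decade. I would go ahead as planned and send the maps with their error estimates.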